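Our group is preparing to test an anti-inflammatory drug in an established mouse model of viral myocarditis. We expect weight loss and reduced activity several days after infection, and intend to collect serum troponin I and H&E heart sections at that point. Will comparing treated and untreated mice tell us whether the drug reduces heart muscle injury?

Troponin enters blood when heart cells are injured and is then cleared, so a sample mostly reflects recent release. Outward illness can follow a different clock. Similar values in two sick groups could therefore hide an earlier difference.

This mismatch occurs in certain mice given one dose of anthrax lethal toxin. Their markers are high while they look healthy and can be normal once they are ill, despite heart damage. Even there, laboratories differ over whether troponin drops after 36 h. For your virus, this is a reason to test for either an early or a late peak.

1. Run a small troponin I pilot in untreated infected mice, recording when signs appear. Start at about 24 and 48 h, adding 6–8 h if feasible. Those times come from the toxin model, so continue through 72 h and across your expected days of illness, within humane limits.

2. Include mock-infected vehicle controls at every time and bleed them identically. If collection is terminal, assign a separate group to each time.

3. Use a route other than cardiac puncture if you can, since needle injury can add troponin to the blood.

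4. Choose times from the pilot. If troponin rises and resolves before illness, use the early time. If it remains raised, retain early and late samples. If it is still climbing, extend sampling as welfare permits.

5. Keep H&E for assessing inflammation, but do not let normal sections alone exclude muscle injury. Electron microscopy may be worth adding, with tissue fixed in 4% paraformaldehyde/2.5% glutaraldehyde.

Hold the drug experiment until the pilot is read, then compare the treatment arms at the times when untreated mice are releasing troponin.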